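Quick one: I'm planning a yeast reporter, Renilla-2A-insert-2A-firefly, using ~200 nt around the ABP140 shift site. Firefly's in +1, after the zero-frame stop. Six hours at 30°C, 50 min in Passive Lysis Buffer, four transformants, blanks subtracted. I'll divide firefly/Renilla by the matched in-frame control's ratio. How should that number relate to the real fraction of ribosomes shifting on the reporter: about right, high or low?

The calculation assumes that each firefly molecule comes from a ribosome that made Renilla and then shifted, and that both enzymes behave alike in the test and control.

One possible exception is a ribosome that terminates at the zero-frame stop and reinitiates downstream, inflating the estimate. However, reinitiation in yeast is efficient mainly after very short reading frames and is rare after one as long as Renilla. It would also need a suitable start codon that yields active firefly. ABP140 shifts at its CUU AGG C site with an efficiency of tens of percent, so reinitiation would have to reach several percent to matter. A rough expectation is well below one percent.

The zero-frame stop may also trigger nonsense-mediated decay, leaving less test mRNA than control mRNA. Both luciferases come from that same message, though, so its abundance cancels in the ratio. Lower raw Renilla would not in itself indicate bias.

Finally, 2A separation can be incomplete, ribosomes can drop off there, and some enzyme activity may be lost during 50 minutes of lysis. The constructs share their 2A sequences and release essentially identical enzymes, so these losses largely cancel. Residual fusion products could leave a modest difference, but there is no reason to expect a large one.

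The normalized number should therefore be about right for the fraction shifting on this reporter, assuming the usual in-frame control with the slippery sequence disabled. A value of 0.4 would mean that roughly 40% of ribosomes reaching the site shift.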